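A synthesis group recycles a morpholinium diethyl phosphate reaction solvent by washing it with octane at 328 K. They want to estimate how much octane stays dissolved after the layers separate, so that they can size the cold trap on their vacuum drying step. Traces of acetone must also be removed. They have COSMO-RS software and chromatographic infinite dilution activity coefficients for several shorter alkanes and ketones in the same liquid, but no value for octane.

An activity coefficient arises from the free energy of moving a molecule from its pure liquid into the solvent: ln γ∞ = ΔG/RT, where ΔG excludes ideal mixing. For sparingly soluble octane beside an almost pure octane layer, xγ∞ ≈ 1. A model error δ in ΔG therefore multiplies γ∞ by exp(δ/RT) and divides the estimated trap load by the same factor.

Similar molecules share similar errors, and finer quantum chemistry need not remove errors in the interaction model. Thus δ depends on both family and level. In diethyl phosphates, expect alkanes to be closest but low with economical BP-SVP-AM1, lower with BP-TZVP, and about tenfold high with BP-TZVPD-FINE, which would badly undersize the trap. FINE is nevertheless preferable for ketones, alcohols and ethers.

Laboratories differ on this pattern, so estimate the error locally from δ/RT = ln(predicted/measured). Run all three levels with consistent files, halving separate-ion γ∞ if it is not already converted. Choose each family's level by the smallest root mean square of these logarithms. Finally, calculate x ≈ 1/γ∞ for octane and test the trap against at least a twofold error.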